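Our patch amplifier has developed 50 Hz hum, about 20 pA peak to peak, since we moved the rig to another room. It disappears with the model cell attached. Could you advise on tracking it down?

My best bet is the perfusion system picking up mains hum and carrying it into the bath. A quiet model cell largely clears the amplifier and headstage, but bypasses the fluid lines and bath electrode. The other main candidates are a poor bath reference and shielding that is inadequate for the new room.

Put a filled pipette in the bath and watch the trace with the test pulse off. Stop the perfusion and lift both the inlet and suction tube out, since stationary saline still acts as an aerial. If the hum disappears, replace them one at a time. Break the offending fluid column with a drip chamber, shorten the tubing, and bring the reservoirs and waste trap inside the cage.

If it persists, rechloride or replace the reference electrode, check its lead, and remake any agar bridge. Clean and dry around the chamber, where salt creep can create a second path to earth, and do the same for the pipette holder.

Next, unplug the lamp, camera, heater and manipulators in turn at the wall, because power supplies can radiate with the device switched off. Try the room lights too. A sheet of foil clipped to signal ground makes a useful probe: move it around the pipette, and the position where the hum shrinks tells you where to shield or look for the source.

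Finally, check for earth leads lost in the move. The cage, table, microscope and manipulators should each have one connection to a common point on the amplifier's signal ground. Use a multimeter, as anodised and painted parts often fail to make contact, and power the rig from one outlet to limit ground loops. Leave all protective mains earths connected.

Aim for no visible 50 Hz ripple at your usual gain. If you cannot get there, have the socket's earth checked and try moving the rig away from wall trunking. A Hum Bug can remove a small, stable remainder.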